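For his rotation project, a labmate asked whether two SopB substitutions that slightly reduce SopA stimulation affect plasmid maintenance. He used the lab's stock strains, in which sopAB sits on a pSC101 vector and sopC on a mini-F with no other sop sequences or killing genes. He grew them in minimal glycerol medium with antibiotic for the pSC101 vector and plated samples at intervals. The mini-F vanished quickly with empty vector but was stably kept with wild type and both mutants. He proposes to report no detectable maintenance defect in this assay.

The proposed conclusion is appropriate. Near-wild-type stability deserves suspicion when partition genes are expressed on the same plasmid as their centromere, since that arrangement can conceal substantial defects even with a constitutive promoter. In his strains, the operon and centromere are already on different plasmids. That source of concealment is absent, and he can finish the ordinary analysis without redesigning anything.

1. Show the controls first. Stable retention with wild type and rapid loss with empty vector establish that the assay has room to reveal a defect. Expression needs no adjustment to match native levels.
2. For each culture, calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n). Here F₀ and Fₙ are the fractions carrying mini-F at the start and after n generations. Use early samples for the empty-vector control, while plasmid-bearing colonies are still plentiful.
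3. Divide each mutant rate by the wild-type rate, give the uncertainty across independent cultures, and show the empty-vector rate as the ceiling. Where no losses were seen, give an upper bound on the rate instead of a ratio.
4. Plot loss against the biochemical deficit, calculated as wild-type activity divided by mutant activity.
5. Include the routine checks that protein levels and mini-F copy number are similar across alleles. There is no excess loss to explain, so he need not search for a binding or self-association defect behind it.

He can then write that neither substitution detectably increases loss under these conditions. The statement should name the constructs, host and medium, because these rates do not estimate those of a natural mini-F. Any later claim about natural stability or autoregulation would need the alleles at their native locus. Nor do the data define the least stimulation a cell requires, since activity in cells may differ from activity in vitro. His sentence makes none of those claims and can stand.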